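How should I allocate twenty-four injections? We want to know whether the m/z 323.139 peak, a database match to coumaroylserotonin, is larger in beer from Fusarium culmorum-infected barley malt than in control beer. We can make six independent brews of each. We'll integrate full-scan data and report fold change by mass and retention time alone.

A database match invites confusion between things of equal size, as when two plasmids share a gel band and are counted as one. Indeed, in such beer this feature gives cinnamoyl at 131.050, not coumaroylserotonin's 147.044, so its extra oxygen is on the amine half.

That does harm when the name determines a transition, a calibration or a biological claim. Yours determines none of them. Full scan records the peak whichever isomer it is, and renaming it would leave your fold change untouched.

Go ahead with the usual design. Inject all twelve brews once in random order, and divide the remaining injections between blanks and pooled quality controls. Compare log peak areas with the brew as the replicate, and report the fold change with its confidence interval.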